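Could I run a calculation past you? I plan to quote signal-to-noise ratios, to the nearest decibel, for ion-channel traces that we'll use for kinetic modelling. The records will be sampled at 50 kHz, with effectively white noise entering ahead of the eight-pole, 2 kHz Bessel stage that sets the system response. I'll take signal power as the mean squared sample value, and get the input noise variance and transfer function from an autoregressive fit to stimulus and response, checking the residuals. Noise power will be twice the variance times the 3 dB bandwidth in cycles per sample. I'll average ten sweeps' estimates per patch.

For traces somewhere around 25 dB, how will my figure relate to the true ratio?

Let's start at the channel. It opens and closes in response to the stimulus, unaffected by our downstream filter, and its current passes through that filter together with the noise. Over ten sweeps it may inactivate or run down, but each estimate still describes the sweep we recorded, so that would be a real change in signal rather than an error in the calculation.

Now we follow the noise. Our bandwidth is 2/50, or 0.04 cycles per sample, so with the transfer function normalised to unity passband gain we assign the noise 0.08 times the input variance. That treats the filter as perfectly sharp, whereas a Bessel rolls off gradually. Does the leakage matter? We need an error of about 12% in noise power to move the answer by half a decibel. An eight-pole Bessel has no passband ripple and is nearly Gaussian, and the noise it admits above 2 kHz is largely offset by what it attenuates below. Its equivalent noise bandwidth is only roughly 4 to 5% greater than its 3 dB bandwidth. We therefore underestimate the noise slightly and overstate the ratio by about 0.2 dB.

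Next, our mean squared sample value includes noise as well as signal. At 25 dB the signal power is about 316 times the noise power, so this adds about 0.3%, or 0.014 dB. It would matter near 0 dB, but it is negligible here.

With the fit passing its residual checks, we should get a figure about 0.2 dB above the true ratio, which is adequate for quoting to the nearest decibel. Averaging ten sweeps reduces scatter but leaves that small bias, which will occasionally tip a borderline value up to the next integer. The calculation is fine as planned.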